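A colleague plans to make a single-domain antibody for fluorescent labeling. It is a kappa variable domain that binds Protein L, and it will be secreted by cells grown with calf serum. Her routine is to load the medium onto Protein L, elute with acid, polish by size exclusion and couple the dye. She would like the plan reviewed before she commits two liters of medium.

Most people would check the binding chart, see that Protein L doesn't bind bovine immunoglobulin, and proceed. That reassurance fails for one tandem scFv from bovine plasma. Bovine IgG, albumin–product complexes and kappa light chain are captured with it, and a kappa species stays with its monomer through size exclusion. In that system, passage over Protein G removes most of the IgG and leaves the product in the flow-through.

Why would the IgG be there? It may be so abundant that slight retention on the resin matters, or it may ride on the product. Her decision doesn't depend on which, since a resin that binds IgG and passes the product helps either way.

The behavior isn't established for her fragment or for cultures with serum, so she should test it. She should put a small portion of neutralized eluate, in phosphate-buffered saline at pH 7.2, over Protein G and measure bovine IgG and product before and after at matched dilution. Both readings matter because some Fc-free fragments bind Protein G. If IgG drops and her domain passes, the step goes in ahead of sizing.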